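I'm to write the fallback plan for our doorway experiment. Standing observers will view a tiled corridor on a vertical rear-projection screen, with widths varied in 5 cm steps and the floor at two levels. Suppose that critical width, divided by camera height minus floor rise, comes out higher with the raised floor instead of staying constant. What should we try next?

Only half of that ratio would have been measured. The other half assumes that people experience a manipulation at its nominal size, and if they experience less, even a proportionate response looks too weak.

Our subtraction could therefore shrink the denominator too far, producing exactly this increase and tempting us to reject eye-height scaling. Perceived eye level needn't coincide with the vanishing point, and it can move up with the floor, though the reason is unknown.

Next I'd follow the passability trials with eye-level settings, keeping the viewing geometry identical. Each observer would position a line ten times per corridor, starting equally often from top and bottom. Subjective eye height is the mean screen distance above that corridor's doorway base, times simulated doorway distance, divided by screen distance. I'd report each person's ratio using this height beside the geometric version. It should stay level if subjective scaling holds, while any remaining rise might reflect other cues, such as the tiles.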